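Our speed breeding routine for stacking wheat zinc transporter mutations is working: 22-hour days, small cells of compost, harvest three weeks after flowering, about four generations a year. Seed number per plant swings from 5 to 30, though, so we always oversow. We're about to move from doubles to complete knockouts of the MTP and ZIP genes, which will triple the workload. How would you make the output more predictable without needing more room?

If MTP1 is a target, plan for its complete knockouts separately. They can be male and female sterile in ordinary compost because the nodes stop holding zinc back from the flowers. Wash seedling roots clean, transplant into 1:1 sand and perlite, and give an otherwise complete feed with only 0.005 µM ZnSO₄ three times weekly. Pilot this, as backgrounds and ZIP combinations may differ.

For the rest, I'd even out the growing conditions, then genotype early so that only useful plants occupy space. In small cells, uneven water and nutrition are the likeliest causes of that swing.

- Grow one plant per cell in equal amounts of compost, bottom water, and feed weekly with a complete fertiliser including trace elements. Drying at booting costs many grains.
- Hold about 22°C by day and 17°C at night, check canopy temperature under the lamps, and rotate trays weekly.
- Sow pregerminated seed, run KASP markers at the first leaf, and move keepers into larger cells using the space freed.

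Before scaling up, check whether the poor plants are particular genotypes. For one cycle, record genotype, position, spikelets and grains per ear, with wild types in every tray. Small ears or bad patches suggest conditions, whereas normal ears with empty florets in one genotype suggest the mutations. In that case, stain pollen with iodine and cross both ways with wild type.

Maintain stocks with one copy still heterozygous, which normally gives a quarter complete knockouts on selfing. Eleven seedlings then give a 95% chance of at least one. MTP1 stocks like this stay fertile in compost but may give far fewer knockouts, so screen at least 30 seeds for each one needed. Give precious plants litre pots, 16-hour days and an extra week or two before harvest.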